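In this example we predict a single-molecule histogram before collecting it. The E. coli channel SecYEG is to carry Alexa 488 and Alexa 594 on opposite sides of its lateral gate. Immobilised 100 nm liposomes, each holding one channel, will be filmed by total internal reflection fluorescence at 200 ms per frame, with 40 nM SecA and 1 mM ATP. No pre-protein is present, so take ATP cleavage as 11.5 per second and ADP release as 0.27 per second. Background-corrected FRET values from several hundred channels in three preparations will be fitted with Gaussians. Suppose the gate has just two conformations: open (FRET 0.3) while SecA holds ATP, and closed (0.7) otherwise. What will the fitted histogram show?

Each camera frame reports FRET averaged over 200 ms, so the histogram depends on how long each state lasts. The open state ends with ATP cleavage and lasts about 1/11.5 s, or 87 ms. The closed state waits for ADP release and lasts about 1/0.27 s, or 3.7 s. At 1 mM, ATP rebinding adds little time. A cycling channel is therefore open for only about 2% of the time, and any channel without SecA stays closed.

Could averaging within frames create a false third peak? Openings are usually shorter than a frame, and an 87 ms opening within one would read about 0.53. However, there is only one opening per 19 frames or so, and roughly 7% of frames contain any open time. Their values are spread out because openings vary in length and timing. A substantial middle peak would require much more frequent switching.

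The fit will show one dominant Gaussian at about 0.7, with a faint tail towards lower FRET and no distinct peak at either 0.3 or an intermediate value.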